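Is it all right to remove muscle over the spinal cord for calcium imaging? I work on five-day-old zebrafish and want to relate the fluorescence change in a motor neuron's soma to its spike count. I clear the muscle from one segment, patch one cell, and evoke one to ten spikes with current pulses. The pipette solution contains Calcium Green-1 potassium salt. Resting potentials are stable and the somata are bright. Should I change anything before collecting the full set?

Keep your dissection. Sparing the muscle matters when you label a population of motor neurons by bathing a skinned larva in AM dye for an hour. There, the dye is thought to enter through peripheral motor axons, so removing muscle could cut off uptake, and uncovering the cord could let interneurons take up dye as well.

Your indicator is in the pipette. It diffuses directly into the soma, and the salt form does not readily cross the membranes of neighboring cells. Neither loading nor selectivity depends on uptake in the muscle, and your electrode needs a clear path to the cord.

Go on clearing that one segment gently, as for any whole-cell recording. After breaking in, wait for resting fluorescence to level off, since a changing dye concentration alters the transients. Subtract background, average the frames before each stimulus to get F0, and calculate ΔF/F = (F − F0)/F0. Then plot the peak against the number of spikes actually recorded, excluding cells whose resting potential or access resistance drifts.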